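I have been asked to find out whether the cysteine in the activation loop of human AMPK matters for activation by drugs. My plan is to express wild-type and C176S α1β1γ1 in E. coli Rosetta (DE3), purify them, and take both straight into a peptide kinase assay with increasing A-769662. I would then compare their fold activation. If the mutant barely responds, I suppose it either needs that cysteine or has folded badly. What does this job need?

Equal protein will not make this a fair comparison. Bacterial wild-type comes out roughly 60% phosphorylated on β1-Ser108, while C176S has no detectable phosphate there. Those levels come from separate preparations, so I should not assume that exact gap in mine. Phosphorylated Ser108 stabilises the drug-binding pocket, which means I should expect a poor response to A-769662 alone even from a perfectly functional mutant.

The essential step is to match phosphorylation. Since I want active enzyme, I will first try treating both proteins with CaMKK2 and MgATP, sampling until pThr172 and pSer108 both plateau. I will blot for those two sites and total β subunit, and confirm occupancy by mass spectrometry if I can, because the substitution could affect antibody binding.

I also want a test of function before anyone discards the mutant. A-769662 and AMP together activate untreated C176S synergistically, so I will give that combination to a spare aliquot.

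I am keeping the mutant, and I will judge the cysteine's role only from dose curves run on the matched proteins.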